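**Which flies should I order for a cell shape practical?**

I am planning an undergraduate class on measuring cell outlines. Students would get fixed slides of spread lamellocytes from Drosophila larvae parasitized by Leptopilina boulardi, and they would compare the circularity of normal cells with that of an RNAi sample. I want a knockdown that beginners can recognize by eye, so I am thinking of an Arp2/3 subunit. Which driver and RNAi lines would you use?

**Best answer:** Use frl RNAi. Arp2/3 or WAVE knockdown deforms plasmatocytes but leaves lamellocytes looking normal, so your students would be comparing two similar slides. Knocking down frl, Rac2 or Cdc42 makes lamellocytes stellate and lowers their circularity, calculated as 4π × area/perimeter².

Drive it with Tep4-Gal4. Although known as a progenitor driver, it is also active in lamellocytes and gives effective RNAi there. Order Tep4-Gal4 (BDSC 76750) and cross it at 25°C to frl RNAi (VDRC 34412) for the stellate slides and luciferase RNAi (BDSC 31603) for the normal ones.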